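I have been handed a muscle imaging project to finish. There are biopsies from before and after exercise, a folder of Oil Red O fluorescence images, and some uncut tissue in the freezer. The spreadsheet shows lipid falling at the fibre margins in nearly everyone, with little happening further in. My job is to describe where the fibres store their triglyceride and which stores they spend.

First I need to stain spare sections with BODIPY 493/503. I am tempted to read that spreadsheet as biology, but Oil Red O can produce the same pattern when lipid falls throughout the fibre. Its background may hide droplets, and it may pick up membrane lipids at the margin. Seeing it in nearly everyone settles nothing, since everyone got the same dye.

I will put each fixed pair on one slide, label laminin and fibre type, stain for 20 minutes in darkness, and image by the next day. I will start with at least 13 fibres of each type per biopsy and keep thresholds uniform. Then I will calculate percentage stained area in margins and centres, trying both 2 µm and 5 µm bands, and test whether region interacts with time.

I should remember that the evidence is thin and BODIPY could have its own bias. Electron microscopy would be my independent check. If the tissue proves unusable, I can only report reduced marginal staining and explain that central loss may have gone undetected.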